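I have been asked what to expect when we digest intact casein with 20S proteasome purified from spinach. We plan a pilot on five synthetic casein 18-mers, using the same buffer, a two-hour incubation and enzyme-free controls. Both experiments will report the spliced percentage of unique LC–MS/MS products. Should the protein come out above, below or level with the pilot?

The stand-in and the real material have very different proportions. If a score responds to such a side trait, it won't transfer between them. A vector with a brighter reporter seems to reach more cells, probably just because weak expressers become visible.

What could flatter my pilot is its many ends. With constitutive proteasome, about half of end-retaining products are spliced, but only around 13% of internal ones, probably because singly cut fragments are ready splice partners. The share tends to drop with length even as pairings multiply. I suspect that casein will come out well below the pilot, though spinach enzyme needs checking.

I'll split the pilot products by whether they contain an original first or last residue, see whether the two shares differ, and forecast casein from the internal one. Before counting, I'll search undigested peptides for faulty precursors and remove products sharing their junctions, since digested impurities imitate splicing and slip past enzyme-free controls. Any key product must then reappear from an independently synthesized substrate.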